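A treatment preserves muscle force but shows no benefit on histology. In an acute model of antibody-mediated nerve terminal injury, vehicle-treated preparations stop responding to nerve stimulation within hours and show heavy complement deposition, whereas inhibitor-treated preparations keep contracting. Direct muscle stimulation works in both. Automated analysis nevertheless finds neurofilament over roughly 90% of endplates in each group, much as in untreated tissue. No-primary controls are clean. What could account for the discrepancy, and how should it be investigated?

The likeliest explanation is that the analysis is scoring damaged terminals as preserved. Within hours of complement injury, neurofilament can break into fragments that stay over the endplate and still stain, so presence, intensity and coverage can all look normal. A rule that accepts any overlap will also count a surviving preterminal axon or a passing fibre. Maximum projections and thresholds that adapt to each image make this worse. The force data are persuasive, since preserved direct responses place the failure in the nerve or junction.

Start with the existing images. Not every model produces fragments, so compare vehicle and untreated tissue and fix your criteria first. Select at least 100 endplates per preparation by bungarotoxin alone, and have someone blind to treatment score them as normal (continuous branches), fragmented (disconnected pieces, however bright) or absent, following apparent breaks through confocal stacks. Report all three, with percentage normal as the primary outcome and each animal as the replicate. Untreated tissue should score overwhelmingly normal, and a second scorer should agree.

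If neurofilament has simply cleared, compare those calls with the software's masks and measure the fraction of each bungarotoxin footprint covered, using a fixed threshold and a mask that excludes the incoming axon. Validate this against denervated tissue. Either way, sample surface endplates too, because antibody and complement penetrate isolated muscle poorly, and check that neurofilament is being scored where complement actually landed.

If the terminals look intact by eye, check that the signal is really neurofilament. Clean no-primary controls exclude secondary binding to the pathogenic antibody only if they came from antibody-exposed tissue. They also miss bleed-through or cross-reaction from the complement stain if all primaries were omitted. Staining injured tissue with only the neurofilament primary left out tests these together.

The other serious possibility is that transmission fails before neurofilament is damaged. Complement pores admit calcium, causing massive transmitter release and then block, whereas cytoskeletal breakdown can lag. Fix preparations at the time of failure and one to two hours later, and add synaptophysin or SV2. Intracellular recording showing a burst of miniature endplate potentials followed by silence would support terminal injury, while normal miniatures without evoked responses would suggest conduction block or failed evoked release. Electron microscopy is the fallback for damage that fluorescence misses.

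Until then, report functional protection with structural protection unresolved, because an assay that detects no injury in the vehicle group cannot show rescue.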